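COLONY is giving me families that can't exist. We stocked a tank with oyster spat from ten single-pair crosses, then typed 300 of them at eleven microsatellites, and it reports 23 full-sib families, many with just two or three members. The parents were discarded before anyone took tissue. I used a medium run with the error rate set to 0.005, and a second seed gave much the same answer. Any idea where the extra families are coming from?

My best bet is null alleles, which are very common in oysters. A parent carrying one produces apparent homozygotes that don't fit with their siblings, and at an error rate of 0.005, COLONY will tend to split them off. I'd check these in order:

1. Look for nulls by comparing each tiny family with its most similar large one. If they conflict at only one or two loci, through homozygotes, raise the dropout rate at those loci to 0.1 to 0.2, or remove the worst ones.

2. If the conflicts involve heterozygotes one repeat apart, or follow particular plates, check the traces for stutter and binning errors. Rescore, and set the other error rate to about 0.02.

3. Check that both sexes are set to monogamous, provided no parent was reused. Rerun with full likelihood, sibship scaling on and a weak sibship size prior of 30.

4. If a small group differs from every large family at many loci, suspect stray larvae or sperm in the hatchery. Retype those spat, and exclude them if the difference holds.

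The quickest test is to rerun without the two or three most suspect loci and see whether the small families merge into the large ones. You may end up with fewer than ten, because survival among oyster families is often very uneven.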